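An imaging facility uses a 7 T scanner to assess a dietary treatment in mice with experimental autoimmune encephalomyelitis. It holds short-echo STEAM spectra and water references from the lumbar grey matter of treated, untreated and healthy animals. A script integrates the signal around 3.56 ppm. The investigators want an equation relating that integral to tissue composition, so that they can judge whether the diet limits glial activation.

Signals from different molecules add. Once the baseline and other neighbours are removed, the integral is approximately

A = aG + bM,

where G and M are the glycine and myo-inositol concentrations, and a and b are their responses within the window. Between groups, therefore,

ΔA = aΔG + bΔM.

Reading ΔA as myo-inositol assumes that ΔG is zero. That is unsafe in mouse lumbar grey matter, where glycine appears to dominate the peak and is the likelier source of a disease-related rise. A narrower window cannot help, since the signals lie only about 11 Hz apart at 7 T.

Solving for two unknowns requires the spectral shapes:

S(f) = G·g(f) + M·m(f) + other metabolites + baseline.

Simulate the unit spectra g and m for this field and sequence. Fit out to 4.2 ppm, so that the 4.06 ppm resonance constrains M. Retain estimates with Cramér-Rao bounds up to about 15%, and count them by group. If M mostly fails, ΔM remains unknown.

Support for glycine dominance is limited, so verify the separation with phantoms. Neither term counts glia, and the diet's effect on them needs staining.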